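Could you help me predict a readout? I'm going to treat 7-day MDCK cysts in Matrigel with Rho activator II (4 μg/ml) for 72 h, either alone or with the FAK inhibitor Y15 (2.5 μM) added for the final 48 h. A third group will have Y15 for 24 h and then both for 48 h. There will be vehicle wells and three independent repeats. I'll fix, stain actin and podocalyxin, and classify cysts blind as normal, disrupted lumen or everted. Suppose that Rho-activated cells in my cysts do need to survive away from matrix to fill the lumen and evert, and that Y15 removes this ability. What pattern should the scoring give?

In a normal cyst, each cell touches matrix basally, and podocalyxin lines a single lumen. Cells displaced inward lose that contact and usually die. On your assumption, Rho activation lets them survive, so they accumulate, disrupt the lumen and allow eversion, with podocalyxin appearing on the outer surface. Y15 should make those displaced cells die again while largely sparing the attached layer.

Timing then separates your two Y15 groups. With pretreatment, the survival route is blocked before Rho is activated, so few inner cells should ever accumulate. This group also has only 48 hours of activator. With delayed addition, cysts get a 24-hour head start. Inner cells that have already accumulated should become vulnerable and can be cleared over the next two days, but debris may linger, and a cyst that has already everted need not turn back.

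Y15 might also slow division, leaving fewer cells to fill the lumen. For that to change the predicted pattern, it would have to work against the rescue, yet it pushes the same way. If the displaced cells cannot survive, filling fails whether they are produced quickly or slowly. The scores alone would not prove the survival mechanism, but slower division does not alter what that mechanism predicts.

You should therefore see mostly normal cysts with vehicle, and the fewest normal cysts with activator alone, where both disrupted and everted forms should rise. Both Y15 schedules should reduce the two abnormal classes. Pretreatment should come closest to vehicle, while delayed Y15 should give a substantial but possibly less complete rescue, with some residual disrupted lumens and early eversions. The expected order for the normal fraction is vehicle at or above pretreatment, pretreatment at or above delayed Y15, and activator alone clearly last.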